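The shaded face of a mouse ear loses deep pigment when the other face is repeatedly given ultraviolet light. Nobody knows why, but using it as the control exaggerates the exposed face's gain. Sham-treated animals reveal that both faces have changed.

Conversely, a real change can vanish. With drugs that trap topoisomerases on broken DNA, a resistant enzyme may suffer far less breakage at every dose. Scale its curve to its own maximum, and it looks normal. Either way, the standard of comparison has moved.

**Exercise.**

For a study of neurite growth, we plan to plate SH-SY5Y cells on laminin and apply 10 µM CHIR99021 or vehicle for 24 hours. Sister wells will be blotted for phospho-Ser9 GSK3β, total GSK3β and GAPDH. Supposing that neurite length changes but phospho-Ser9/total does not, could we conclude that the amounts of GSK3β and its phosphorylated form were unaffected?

**Solution.** The claim rests on a ratio whose two terms share a treatment, and terms that fall together cancel. Total GSK3β is our shaded face or enzyme maximum. If both bands declined, a flat ratio would hide both losses, and we would wrongly exclude them from explanations of the neurite change.

We could not conclude it, because this exposure to CHIR99021 lowers total GSK3β in SH-SY5Y cells. Steady phosphoprotein would therefore push the ratio up, and a steady ratio would suggest that phosphoprotein had fallen too. Leave the total bands unequal if GAPDH shows even loading. For each GSK3β band, calculate band/GAPDH in treated cells divided by band/GAPDH in vehicle, and present those two fold changes beside the ratio.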